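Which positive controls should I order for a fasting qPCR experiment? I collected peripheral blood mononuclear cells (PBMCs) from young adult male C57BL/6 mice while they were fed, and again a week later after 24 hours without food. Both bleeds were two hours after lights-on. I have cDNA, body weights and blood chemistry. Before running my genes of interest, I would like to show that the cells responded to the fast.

Order Srebf1, Insig1 and Scd1, and expect all three to fall. Fasting lowers insulin, which turns down the lipid synthesis pathway controlled by SREBP-1.

PPARα targets are tempting because they rise in fasted human PBMCs. In mouse PBMCs at 24 hours, however, Cpt1a and Slc25a20 show no clear rise and Plin2 falls, so they can make a good experiment look like a failure.

First check that fed expression is high enough to measure a decrease. Calculate ΔCt as target Ct minus mean reference Ct, then ΔΔCt as fasted minus fed ΔCt. The fold change, 2^(−ΔΔCt), should be below one. Judge this across the group, since mice that start low tend to fall less.

Your records should independently show lower glucose and insulin, β-hydroxybutyrate near 1 mM and roughly 13% weight loss. If they do and the three genes fall, keep the samples. If the genes stay flat, examine baseline feeding, detection limits and cell composition.

The evidence is limited and labs report mixed results, so try a few of your sample pairs first.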